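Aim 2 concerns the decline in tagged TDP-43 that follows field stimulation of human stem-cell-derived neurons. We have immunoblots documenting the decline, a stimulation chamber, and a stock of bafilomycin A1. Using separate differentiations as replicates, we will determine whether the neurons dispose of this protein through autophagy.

The customary first step would be to show that bafilomycin elevates LC3-II in unstimulated neurons and then trust that dose everywhere. This could mislead us, because applied current can abolish much of the elevation. Since support for that effect is narrow, we will measure it in our chamber.

Every differentiation will supply TDP-43-expressing neurons for four conditions: solvent or inhibitor, with the field on or off. Stimulation will occupy the end of an uninterrupted drug exposure. Lysis will follow immediately, leaving no interval for markers to return.

We will define the drug response as LC3-II with inhibitor minus LC3-II with solvent, after correction for loading. Provided the field-off response is clearly positive, we will calculate retention as the field-on response divided by the field-off response.

TDP-43 loss despite bafilomycin will weigh against autophagy only if the response is retained. Should retention fall far short of one, relative to variation among differentiations, we will leave the route unassigned, examine neuronal survival and lysosomal acidity, and try ATG7 knockdown, also confirmed with the field on.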